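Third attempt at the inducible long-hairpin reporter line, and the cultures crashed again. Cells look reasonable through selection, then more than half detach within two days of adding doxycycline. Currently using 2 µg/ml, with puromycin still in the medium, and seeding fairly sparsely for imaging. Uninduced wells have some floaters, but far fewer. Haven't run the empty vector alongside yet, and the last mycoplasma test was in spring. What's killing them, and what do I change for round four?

The hairpin itself is the likeliest killer, since long dsRNA activates PKR, RNase L and MDA5. Puromycin and sparse seeding probably add stress, with doxycycline toxicity less likely.

For round four, drop puromycin two days beforehand, induce at 60 to 70% confluence, and try 0, 10, 50, 200 and 2,000 ng/ml doxycycline alongside empty vector. Image at 8 to 24 hours. Hairpin-only death with raised phospho-PKR implicates dsRNA, while death in both lines suggests doxycycline or the transactivator.

Use tetracycline-free serum, as the uninduced floaters could reflect leakiness, and retest for mycoplasma. Freeze early stocks, because passaging favours silenced cells.

If low doses still kill, try a four-hour pulse, then PKR knockout (possibly RNase L too), provided you aren't studying those pathways.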